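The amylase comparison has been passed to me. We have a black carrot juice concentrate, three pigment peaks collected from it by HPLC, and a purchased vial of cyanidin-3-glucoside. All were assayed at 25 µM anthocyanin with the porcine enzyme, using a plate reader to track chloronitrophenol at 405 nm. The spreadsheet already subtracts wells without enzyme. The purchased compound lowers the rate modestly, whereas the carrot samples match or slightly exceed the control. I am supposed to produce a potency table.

Sorting these slopes could put real inhibitors at the bottom. Black carrot preparations can inflate apparent chloronitrophenol release enough to erase the roughly 10–25% inhibition I would expect here, and HPLC purification is no safeguard. One unproven idea is that accompanying compounds boost the product's absorbance. Wells without enzyme make no product, so subtracting them would not help. Above all, I need rates that do not depend on light.

1. I will verify the anthocyanin concentrations and let the samples stand at assay pH for an hour.
2. I will make product standard curves with and without each sample at matched pH, keeping anthocyanin at 25 µM, safely under the optical limit of about 50 µM. Where slopes differ, I will convert rates with the matching slope. This remedy is unvalidated, so it cannot settle the matter.
3. For single-injection isothermal titration calorimetry, I will bring 1 mM substrate to 37 °C in the cell, alone or with each sample at 100 µM.
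4. I will inject enzyme to about 5 nM and follow baseline-corrected power P(t) back to baseline, adjusting the enzyme amount across the series so that inhibited runs finish.
5. Integration gives me cumulative heat Q(t) and total heat Qtot. From the initial substrate concentration S0, I get the rate v = S0 × P(t)/Qtot and remaining substrate S = S0 × (1 − Q(t)/Qtot).
6. I will plot v against S. An inhibited run should start at lower power and last longer, with about the control's total heat.
7. I will repeat at 25 µM, because the higher dose alone might explain a difference. If only the calorimeter sees inhibition there, my table will follow it.

Results elsewhere are mixed, and some of our peaks may really be inactive. To check ours, I will run the purchased glucoside beside them with the same enzyme, substrate and pH. I will claim a ranking only, without constants or a mechanism.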